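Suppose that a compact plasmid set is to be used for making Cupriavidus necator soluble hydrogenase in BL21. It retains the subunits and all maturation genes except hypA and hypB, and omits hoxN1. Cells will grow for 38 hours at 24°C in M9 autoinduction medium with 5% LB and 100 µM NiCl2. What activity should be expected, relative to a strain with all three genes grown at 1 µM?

The design relies on abundance of a raw material to replace the machinery that handles it. How far this works depends on which step is missing, and cannot be read from the concentration alone.

Two steps are affected here. HoxN1 brings nickel into the cell, and HypA and HypB insert it into the enzyme. Extra nickel can partly make up for absent insertion proteins, but does not reproduce the permease's benefit. Expect, therefore, some activity, but well below the 4–7 U/mg of a good extract from the complete strain. Anyone assuming full rescue might wrongly blame the lysis.

Dose responses differ between laboratories for unknown reasons. With HypA and HypB, this enzyme can peak by 1 µM, while IPTG-induced regulatory hydrogenase can improve as far as 100 µM. Check the prediction by growing both strains in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM, measuring growth and specific activity. If full activity is required, restore the three genes and start from 1 µM, since keeping 100 µM may then reduce both activity and growth.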